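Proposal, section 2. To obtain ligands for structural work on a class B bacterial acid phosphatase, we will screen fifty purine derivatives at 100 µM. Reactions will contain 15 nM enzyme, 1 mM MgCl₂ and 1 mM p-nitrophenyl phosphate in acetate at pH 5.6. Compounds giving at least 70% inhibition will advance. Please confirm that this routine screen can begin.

Review. Not quite yet. A fixed cutoff is being applied under a single condition, as though potency belonged to the compound alone. It also depends on the medium, and the best medium for turnover can be a poor one for revealing inhibition.

At pH 5.6, your threshold could exclude good ligands. Inhibition of a class B enzyme by cAMP can be severalfold stronger at pH 8, and with a class C enzyme, stimulation in acid can become inhibition there. The cause is unknown, and these few examples can't predict your compounds.

Run all fifty in Tris at pH 8 too, adding your crystallisation pH if it differs. Establish linear rates in each buffer, quench with NaOH, and normalise to vehicle at the matching pH. Replace the cutoff with reproducible inhibition beyond control scatter at any pH, and record which pH that was.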